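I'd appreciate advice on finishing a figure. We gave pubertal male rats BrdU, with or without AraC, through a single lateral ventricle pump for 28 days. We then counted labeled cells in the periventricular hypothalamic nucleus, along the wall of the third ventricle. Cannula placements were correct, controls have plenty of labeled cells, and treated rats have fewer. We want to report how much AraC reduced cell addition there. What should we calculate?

A quick verdict against the shared pump would throw away usable data. That arrangement fails when progenitors lie beyond the drugs' reach, as appears true for the medial amygdala. Your nucleus adjoins the ventricle and labels well, so the standard analysis applies.

Take one count per rat, average within groups, and calculate 1 − (mean AraC count ÷ mean control count). Plot the individual animals and report that reduction with a confidence interval. You do not need another cohort with injected BrdU to finish this figure.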